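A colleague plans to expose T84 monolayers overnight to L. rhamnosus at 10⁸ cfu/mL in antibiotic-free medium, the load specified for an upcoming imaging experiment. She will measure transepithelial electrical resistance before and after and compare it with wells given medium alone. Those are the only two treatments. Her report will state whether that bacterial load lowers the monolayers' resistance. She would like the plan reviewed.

Resistance in an unchallenged monolayer shows whether the barrier stays intact, but cannot show whether a treatment would defend it. That matters when choosing a protective dose of L. rhamnosus with milk oligosaccharides, which works best against toxin A at 10⁵ cfu/mL and fails above 10⁷. Such a choice requires a dilution series under challenge. Your colleague, however, asks only whether one specified load lowers resistance, and her comparison measures exactly that. She should proceed at 10⁸ and report the change from baseline relative to the medium controls.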